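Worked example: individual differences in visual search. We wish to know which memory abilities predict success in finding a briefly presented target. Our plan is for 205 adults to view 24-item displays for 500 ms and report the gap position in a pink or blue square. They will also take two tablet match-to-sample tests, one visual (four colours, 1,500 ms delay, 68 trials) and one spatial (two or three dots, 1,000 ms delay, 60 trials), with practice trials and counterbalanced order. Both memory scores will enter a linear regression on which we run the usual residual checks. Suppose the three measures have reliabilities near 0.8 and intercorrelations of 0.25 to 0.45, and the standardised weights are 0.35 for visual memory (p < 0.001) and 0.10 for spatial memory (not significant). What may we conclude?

Your two weights describe what each memory score adds once the other is known, so it is worth asking whether overlap or measurement error has handed visual memory the credit. A predictor correlation of at most 0.45 inflates the standard errors by only about 12%. Reliabilities near 0.8 attenuate both relationships similarly, and correcting for that would leave their order intact.

The spatial result could also be overread. Each weight has a standard error of roughly 0.07, giving intervals of about 0.21 to 0.49 for visual memory and −0.04 to 0.24 for spatial memory. A small independent spatial contribution therefore remains possible. The difference between the weights is about two of its own standard errors, so any claim that one exceeds the other needs a direct test and would be borderline.

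You may conclude that visual memory, as measured by colour matching, predicts success on this colour-defined search task beyond spatial memory, by about 0.35 standard deviations per standard deviation of score. Spatial memory correlates with search on its own but adds no detectable prediction once visual memory is included. Together they explain roughly a sixth of the variance. This is a predictive finding and does not establish causation.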